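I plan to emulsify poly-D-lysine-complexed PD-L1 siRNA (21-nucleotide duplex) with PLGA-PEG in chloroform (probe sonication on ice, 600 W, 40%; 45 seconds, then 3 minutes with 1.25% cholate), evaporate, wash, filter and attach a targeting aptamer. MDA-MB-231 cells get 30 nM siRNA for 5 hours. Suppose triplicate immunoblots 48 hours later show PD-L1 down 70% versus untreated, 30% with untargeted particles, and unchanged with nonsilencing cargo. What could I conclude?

The obvious reading is that your particles deliver active siRNA and that the aptamer improves delivery. Unchanged PD-L1 with nonsilencing cargo argues that the carrier itself does not lower the protein. Targeted particles leave 30% of the PD-L1, against 70% with untargeted ones, a difference of more than twofold that replicate immunoblots in their linear range can resolve.

The preparation sounds harsh, so it is natural to ask whether sonication or chloroform damaged the siRNA. Substantial damage is unlikely. A 21-nucleotide duplex is only about 6 nm long, far below the lengths that sonication readily shears, and yours is complexed with polylysine and kept on ice. Chloroform is routinely used in RNA extraction and does not cleave the backbone.

More decisively, damage would weaken silencing, so it could not create a sequence-dependent 70% knockdown. To explain the targeting advantage, it would have to affect the untargeted particles more, yet both kinds go through the same emulsification before the aptamer is attached. Any loss of activity is shared, and at worst you would be underestimating the formulation's potency.

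The straightforward reading therefore holds. Provided the triplicates agree, you could conclude that a 5-hour exposure to 30 nM encapsulated siRNA lowers PD-L1 protein in MDA-MB-231 cells 48 hours later, that the effect depends on the siRNA sequence, and that attaching the aptamer raises knockdown from about 30% to about 70%.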